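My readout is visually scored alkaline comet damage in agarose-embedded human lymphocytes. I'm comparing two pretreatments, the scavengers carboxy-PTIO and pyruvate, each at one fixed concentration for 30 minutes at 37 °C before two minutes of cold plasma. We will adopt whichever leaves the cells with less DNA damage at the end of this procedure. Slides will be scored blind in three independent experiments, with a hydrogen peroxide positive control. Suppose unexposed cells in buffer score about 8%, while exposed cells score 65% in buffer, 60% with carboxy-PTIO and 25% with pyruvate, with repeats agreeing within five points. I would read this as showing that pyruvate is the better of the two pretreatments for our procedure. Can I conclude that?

Your decision rests on the damage left at the end of the procedure, so what matters is whether the score could misrepresent that. During pretreatment, carboxy-PTIO might cause some breaks itself, and during exposure it can convert nitric oxide to reactive nitrogen dioxide. Either could conceal some protection, but that damage would still count against it under your rule. Scavenger-only controls would help explain the ranking without changing it.

Pyruvate might consume peroxide outside the cells, act inside them or support repair. Each route would leave less damage, which is what you want. The fixed concentrations need not be equally potent either, since you are choosing between these two particular treatments.

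Could damaged DNA instead go unseen with pyruvate? Crosslinking can hold broken DNA in the comet head, but pyruvate is not a crosslinking agent, and its reaction with peroxide yields acetate, carbon dioxide and water. Selective loss of badly damaged cells could also lower a score, but agarose holds their DNA in place whether or not they survive. For comets to vanish altogether, pyruvate would have to cause far more fragmentation than plasma alone, which runs against that chemistry. Both small compounds should also diffuse away during lysis, leaving little to affect electrophoresis.

Finally, visual scoring is coarse, but yours is blind, and the 35-point gap between treatments is seven times the spread among your independent repeats. The 8% baseline shows that handling contributes little, and any compression of scores at high damage would tend to understate the gap.

With those results, yes, you could conclude that pyruvate is the better pretreatment at the concentrations and exposure you tested. Go ahead as planned and adopt it if the numbers come out that way.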